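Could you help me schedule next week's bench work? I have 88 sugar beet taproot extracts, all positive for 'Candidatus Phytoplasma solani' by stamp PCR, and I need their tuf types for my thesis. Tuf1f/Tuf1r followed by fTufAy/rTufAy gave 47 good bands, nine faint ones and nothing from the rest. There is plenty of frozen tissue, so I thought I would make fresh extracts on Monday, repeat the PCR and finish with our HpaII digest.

Spend Monday running the 41 faint and negative extracts with fusAF1/tufBR1, followed by a semi-nested round with fusAF2/tufBR1. Losses like yours can occur with the standard primers in beet, and I would expect the switch to bring back most of them. Use your existing extracts as template, and choose annealing temperatures with a gradient on one good sample. Why the usual assay fails is unresolved, and I cannot say how dilution or cleanup would compare. You could try those on a few extracts alongside.

Order TaiI with the primers. Much of your apparent tuf-b could otherwise be unrecognised tuf-d. Midweek, cut every product, including your 47 good ones, with TaiI at 65°C and, in another tube, HpaII at 37°C. Run 8% polyacrylamide gels with tuf-a, tuf-b and tuf-d controls for each primer system, as the product sizes differ.

Finally, sequence each multilocus genotype and a few random samples per site. In your thesis, give the number typed by each system and include persistent failures as partial genotypes.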